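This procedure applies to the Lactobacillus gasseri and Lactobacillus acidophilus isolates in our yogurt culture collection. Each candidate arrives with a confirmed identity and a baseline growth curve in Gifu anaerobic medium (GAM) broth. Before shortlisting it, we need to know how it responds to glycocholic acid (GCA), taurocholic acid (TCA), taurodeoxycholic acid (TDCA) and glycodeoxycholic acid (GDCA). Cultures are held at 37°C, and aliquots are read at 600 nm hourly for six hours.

Serial optical densities are meaningful only while a culture stays fluid enough to yield representative aliquots.

1. Prepare GDCA in GAM at 0.05%. At 0.1%, the culture may progressively turn solid and prevent further sampling, whereas half that amount allows a six-hour run.
2. Prepare GCA, TCA and TDCA at 0.1%. TDCA needs no reduction, even though its steroid core matches that of GDCA.
3. Trial each mixture for six hours, with and without bacteria, checking flow hourly by tilting and pipetting. The solidification is poorly documented, so local confirmation matters.
4. Reduce the dose and repeat wherever thickening appears. Discard the affected readings, because blank subtraction cannot repair faulty sampling.
5. Run the assay beside a bile-free control. Report 100 × treated OD600 / control OD600 from blank-corrected values, and verify any killing by plating, because dead cells also scatter light.
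6. Include all four salts at about 1 mM when ranking toxicity, since unequal doses confound the comparison.
7. For GDCA at 0.1% or above, find the minimum inhibitory concentration on MRS agar (about 0.1–0.75%, five days, anaerobic), which requires no repeated pipetting.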